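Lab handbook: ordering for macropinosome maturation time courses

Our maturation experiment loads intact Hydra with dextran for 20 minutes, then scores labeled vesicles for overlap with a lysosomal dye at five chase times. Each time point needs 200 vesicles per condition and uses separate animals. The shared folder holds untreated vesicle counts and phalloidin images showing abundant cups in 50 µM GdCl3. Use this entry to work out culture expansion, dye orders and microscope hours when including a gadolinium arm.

1. Base every order on dextran counts. Gadolinium at this dose markedly increases cups in intact animals but gives no detectable increase in filled macropinosomes after this pulse. Cups can accumulate by lingering or aborting, without delivering cargo.
2. Budget 5 × (200 ÷ control vesicles per animal) animals for each arm, rounding up per time point. Scale dye and hours from that total. Cutting the treated arm threefold would leave roughly a third of the vesicles behind every maturation estimate.
3. Use yields from intact animals over the same imaged area, because threaded body columns have a very different cup baseline.
4. Order less only after a cargo pilot shows a gain. Existing evidence is thin, so a modest gain is possible. Pulse both arms together in at least three independent preparations of about ten animals each per arm, and nest animals within preparations.
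5. Wash, relax in 2% urethane and image immediately, since urethane is cytotoxic.
6. Count vesicles in the first treated batch, while there is still time to adjust. Include pH-insensitive dextran, because poor acidification could hide pHrodo-labeled vesicles.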